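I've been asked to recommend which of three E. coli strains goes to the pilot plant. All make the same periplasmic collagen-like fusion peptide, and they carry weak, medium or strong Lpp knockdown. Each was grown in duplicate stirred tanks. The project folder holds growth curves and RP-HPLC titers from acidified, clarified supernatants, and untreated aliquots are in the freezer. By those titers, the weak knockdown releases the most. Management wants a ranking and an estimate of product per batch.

Before ranking anything, I need to know that the assay treats these strains equally. It may penalize the strongest knockdown, whose cells can shed vesicles that probably shield peptide from acid extraction. Nearly all of that strain's product could go uncounted, reversing the order. Spiking won't reveal this, since the added peptide is already free.

I'll remeasure the untreated aliquots by heating them in SDS buffer and running dilutions on Tricine gels, each with purified standards and a preinduction control. From the intact Coomassie band, in the linear range, I'll calculate micrograms per microliter of original supernatant, which equals g/L. Multiplying by liquid volume fraction and broth volume gives grams per batch.

The ranking will rest on those values. I'll accept a strain's HPLC figures only where early, middle and late samples all match the gel within replicate error.

Enclosure is still an inference, and gel titer includes material that purification may not recover. I'll label the batch estimate accordingly and repeat the assay comparison at pilot scale.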